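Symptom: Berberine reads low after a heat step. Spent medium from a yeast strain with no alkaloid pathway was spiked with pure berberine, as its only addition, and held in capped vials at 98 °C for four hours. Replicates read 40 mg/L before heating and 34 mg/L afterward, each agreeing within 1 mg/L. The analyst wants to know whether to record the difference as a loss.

Record it as a loss. Recovery is the final concentration divided by the initial one, so 34/40 gives 85%, and 15% was lost during treatment.

A shortfall after four hours needs a different reading when heat is converting canadine into berberine. Canadine disappears at the first oxidation step, and partly oxidized material probably goes on supplying berberine for many hours. Such samples must be heated until the product levels off before anything is written off.

These vials, however, received only finished berberine, and the strain makes no precursor. Nothing is waiting to become product, so extending the treatment to 36 hours will not restore the missing 6 mg/L.

Continue with ordinary recovery checks. Spike heated blank medium just before injection to see whether it suppresses the signal. Rinse an emptied vial and any precipitate with methanol, and assay the rinse for adsorbed berberine. If neither check explains the drop, degradation is the likely cause, and you should try a shorter or cooler treatment.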